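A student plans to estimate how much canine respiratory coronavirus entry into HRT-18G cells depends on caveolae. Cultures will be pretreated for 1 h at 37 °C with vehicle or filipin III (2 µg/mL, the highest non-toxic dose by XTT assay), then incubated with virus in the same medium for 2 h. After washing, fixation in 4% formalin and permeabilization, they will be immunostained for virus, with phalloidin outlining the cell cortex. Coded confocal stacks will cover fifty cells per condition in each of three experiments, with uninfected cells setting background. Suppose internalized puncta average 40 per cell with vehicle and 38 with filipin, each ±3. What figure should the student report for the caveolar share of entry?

The tempting calculation is (40 − 38)/40, or 5%. The difference of two puncta is smaller than the stated variation, so there is no detectable effect. If ±3 represents independent standard errors, the reduction is roughly 5% with a standard error of about 10 percentage points.

More importantly, the reduction equals the caveolar share only if filipin blocks essentially all caveolar uptake and other routes do not take up the displaced virus. Nothing in this experiment shows that it blocked caveolae at all. The dose was chosen because the cells tolerated it, and XTT measures metabolic activity, which says nothing about endocytosis. Although 2 µg/mL is within the usual working range, filipin is unstable in light and in solution, can be bound by serum sterols, and varies in effectiveness between cell types.

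This matters because very different situations give the same counts. If filipin blocked the pathway completely, caveolae might carry about 5% of entry. If it blocked only a tenth of their activity, they could carry half. Coded stacks and repeated experiments improve the counting, but cannot distinguish these possibilities.

The student should test the same filipin treatment in HRT-18G cells against a cargo that favours caveolar uptake, such as labelled albumin or BODIPY-lactosylceramide, with transferrin as a check that clathrin uptake is spared. Confirming caveolin-1 expression and then depleting it would give an independent test. If the control cargo were strongly blocked while virus uptake stayed unchanged, the student could conclude that entry depends little on caveolae.

For now, no figure for the caveolar share is justified. The student should report that 2 µg/mL filipin did not detectably reduce internalisation (38 ± 3 versus 40 ± 3 puncta per cell), and that the contribution of caveolae remains undetermined.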